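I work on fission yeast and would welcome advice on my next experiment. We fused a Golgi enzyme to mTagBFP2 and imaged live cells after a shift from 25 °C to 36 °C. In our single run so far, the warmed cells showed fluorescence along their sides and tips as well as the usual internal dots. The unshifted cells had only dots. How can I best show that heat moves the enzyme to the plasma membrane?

Most people would first add an untagged control and a plasma membrane marker. Those exclude autofluorescence and locate the signal, but a fusion misplaced by its own tag passes both checks. In budding yeast, many mTagBFP2 fusions show false surface signal that comes and goes between experiments. That evidence is qualitative and does not cover fission yeast or heat stress, so your signal may be real, and you should test it directly.

Make a GFP version with the same promoter, linker, tagged end and copy number. Image the two strains together at both temperatures on at least three separate days, and score the fraction of outlined cells for each day. Conclude that the enzyme moves only if warming reproducibly brings the GFP version to the surface too. If only mTagBFP2 appears there, report a probable tag artifact. Until then, mention the outline with that caveat and make no trafficking claim. Your dots may be usable either way, so check them separately against markers for the Golgi and other punctate organelles.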